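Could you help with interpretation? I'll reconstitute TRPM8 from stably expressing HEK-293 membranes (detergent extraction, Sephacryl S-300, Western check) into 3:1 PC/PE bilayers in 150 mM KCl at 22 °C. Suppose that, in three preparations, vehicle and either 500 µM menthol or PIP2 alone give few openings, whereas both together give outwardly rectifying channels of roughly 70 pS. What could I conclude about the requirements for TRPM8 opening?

A planar bilayer removes the channel from cellular signalling and lets you set its lipid environment. Detergent extraction and gel filtration strip away much of the native lipid, and PC/PE supplies no phosphoinositide, so you can test PIP2 and menthol separately.

Your result would show that, at 22 °C and the voltages tested, robust TRPM8 opening needs both, with neither sufficient alone. This fits PIP2 acting as a permissive cofactor and menthol as the agonist, without intact cells or ongoing signalling.

Gel filtration does leave other HEK proteins in the fraction. However, a contaminant would have to share TRPM8's menthol and PIP2 dependence, outward rectification and approximate conductance in all three preparations, which is unlikely. The activity with both compounds also shows that the quiet single treatments do not simply reflect a dead preparation.

The menthol requirement applies to these conditions, since stronger cooling or depolarisation can open TRPM8 without it when PIP2 is present. I would report that menthol activation of reconstituted TRPM8 is PIP2-dependent, giving open probabilities for all four conditions.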